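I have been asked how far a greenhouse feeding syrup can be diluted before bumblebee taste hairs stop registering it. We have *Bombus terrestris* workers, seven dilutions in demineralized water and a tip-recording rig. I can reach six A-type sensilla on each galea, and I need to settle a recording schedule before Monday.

I'll use only hairs 1–3, counted from the tip, in every bee. Hairs 4–6 fire more to plain water, and I can't sort those spikes from the main sugar neuron's, so weak syrup would look detectable. Could I subtract a blank or add a position term? No, because solutes suppress water firing. I'd be removing spikes that were no longer there and hiding real responses. Evidence for this positional pattern is limited, so I'll first check all six with water, then fix my positions before looking at any syrup traces.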